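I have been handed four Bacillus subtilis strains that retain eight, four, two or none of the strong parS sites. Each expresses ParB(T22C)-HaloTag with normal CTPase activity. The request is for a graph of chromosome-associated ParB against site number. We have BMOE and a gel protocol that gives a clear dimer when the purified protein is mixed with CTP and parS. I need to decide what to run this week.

My first thought is to plot dimer fraction, but that reports whether the N-terminal gate is closed right now. In cells, much of the ParB in partition complexes apparently has an open gate, presumably because hydrolysis outpaces closure. I should expect barely detectable dimer even with every site present.

Could E78Q rescue this? It would strengthen the band, but that mutant closes largely without parS and also spreads differently. Neither allele turns the cross-link into a loading measure.

So I will keep hydrolysis intact and measure association directly. I will run ChIP-qPCR with anti-ParB serum, preferably in untagged versions of these strains because tags can reduce enrichment. At each parS position, its flanks and a distant locus, I will calculate recovery relative to input, using the zero-site strain as the baseline.

For the graph, I will integrate background-subtracted ChIP-seq signal across each entire enriched region, ideally with a spike-in, since peak height confounds amount with spreading. I will label the axis relative occupancy and check the trend by imaging the fraction of fluorescent ParB in foci.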